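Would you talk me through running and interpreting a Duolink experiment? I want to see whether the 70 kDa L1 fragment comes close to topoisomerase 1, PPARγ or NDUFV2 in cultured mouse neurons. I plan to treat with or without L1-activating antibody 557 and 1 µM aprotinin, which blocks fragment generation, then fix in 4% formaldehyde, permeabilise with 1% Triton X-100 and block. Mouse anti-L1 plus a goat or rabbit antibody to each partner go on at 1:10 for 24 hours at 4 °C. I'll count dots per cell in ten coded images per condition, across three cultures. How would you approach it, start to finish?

I picture L1 at the neuron's surface, being cleaved after 557 binds and sending its fragment inward. Aprotinin must already be present, so I'd add it roughly 30 to 60 minutes earlier. I'd keep stimulation times identical and fix promptly after a brief warm wash. Could the fragment drift during Triton treatment or the long incubation? Crosslinking should hold it, so I doubt that matters much.

My mouse antibody must recognise the fragment, ideally its intracellular domain, but it will also see full-length L1. The aprotinin comparison helps distinguish them. I'd also consider background from antibodies at 1:10 or probe binding to residual 557, checking both by omitting each primary in stimulated cells and, ideally, using L1-deficient neurons.

I'd run all four treatments, then fix, permeabilise, block and incubate as planned. Next come species-matched PLUS and MINUS probes for an hour, ligation for 30 minutes and amplification for 100 minutes, all at 37 °C with washes between. I'd mount with DAPI, image with fixed settings and compare culture means, expecting nuclear dots for topoisomerase 1 and PPARγ and mitochondrial dots for NDUFV2. An increase with 557 that aprotinin prevents supports fragment proximity within roughly 40 nm, though not direct binding.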